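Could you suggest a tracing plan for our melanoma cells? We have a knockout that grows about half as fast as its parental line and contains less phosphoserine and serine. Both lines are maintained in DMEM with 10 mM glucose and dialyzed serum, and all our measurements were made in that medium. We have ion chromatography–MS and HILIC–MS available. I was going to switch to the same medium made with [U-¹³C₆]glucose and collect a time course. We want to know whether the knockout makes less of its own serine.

Your planned medium switch is appropriate. Choosing a tracer becomes awkward when a defect appears only on galactose, because galactose enters glycolysis slowly and glutamine puts little label into 3-phosphoglycerate (3-PG). Such cultures call for a brief spike of labeled glucose into their existing medium. Your defect appears on glucose, so the growth sugar already labels the precursor well, and you can trace for hours under the conditions that produce the phenotype.

Match cell numbers at harvest, and give both lines fresh unlabeled medium a few hours beforehand. Rinse quickly, then add warm medium containing 10 mM [U-¹³C₆]glucose and the same dialyzed serum. Quench at least three wells per line at 30 minutes, 2 hours and 6 hours.

Measure 3-PG and phosphoserine by ion chromatography–MS and serine by HILIC–MS. Correct for natural abundance, then divide M+3 by the sum of M+0 through M+3. If 3-PG labeling is similar between lines, slower product labeling in the knockout, together with its smaller pools, supports reduced serine synthesis.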